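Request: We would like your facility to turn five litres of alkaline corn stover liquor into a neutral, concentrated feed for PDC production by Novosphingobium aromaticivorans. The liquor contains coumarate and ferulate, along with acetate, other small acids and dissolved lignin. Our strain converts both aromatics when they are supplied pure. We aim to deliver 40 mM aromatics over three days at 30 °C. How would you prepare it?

Reply: One might first ask whether the strain can handle grass aromatics, but its use of the pure compounds answers that. The harder matter is that your substrates are acids among other acids. Whatever we recover with them must also be neutralized, so concentrating the feed can concentrate a large, uncounted load of cations.

With poplar, extracting at pH 2 and neutralizing the evaporated oil can cost four ammonium ions per p-hydroxybenzoate, probably through such carryover, and the inhibition outweighs any added substrate. A similar ratio here would give 160 mM ammonium and could make stover look like a bad feedstock. That is only a suspicion, since grass acids may partition differently.

We would begin with a small portion, extracting twice with ethyl acetate near pH 5.5 and back-extracting repeatedly into plain water. Assaying every phase will tell us whether coumarate and ferulate follow that route. We would then concentrate and neutralize with ammonium hydroxide, as sodium is more inhibitory. We will scale up if recovery is good, ammonium per usable aromatic is close to 1, and projected ammonium, including pH control, stays under about 100 mM.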